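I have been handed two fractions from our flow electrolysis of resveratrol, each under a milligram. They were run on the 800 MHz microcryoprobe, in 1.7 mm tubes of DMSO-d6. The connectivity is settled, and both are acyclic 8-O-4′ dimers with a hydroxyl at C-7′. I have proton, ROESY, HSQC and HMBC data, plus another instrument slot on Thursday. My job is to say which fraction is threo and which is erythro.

My instinct is to measure J(7′,8′), but in DMSO both isomers should give a little over 6 Hz, so I could easily take erythro for threo. A stronger magnet cannot widen that gap, because couplings do not depend on field. The ROESY will not separate them either. Bond rotation probably averages things out, though that is unproven.

What I really need is carbon shifts good to about a tenth of a ppm. My HSQC may be too coarse, so Thursday goes to carbon spectra at matched temperature and concentration. I will identify C-7′ and C-8′ through HSQC and HMBC, expecting them near 76 and 84 ppm. Whichever fraction has both signals higher, by roughly 0.5–1 ppm, gets pencilled in as threo.

Then I must recover both samples for acetone-d6, where threo should show about 7.0 Hz and erythro about 5.8 Hz. I will read the H-8′ doublet, since the hydroxyl can split H-7′ further. That check has little precedent, so I want it to agree with the carbons. Otherwise, my labels stay tentative.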